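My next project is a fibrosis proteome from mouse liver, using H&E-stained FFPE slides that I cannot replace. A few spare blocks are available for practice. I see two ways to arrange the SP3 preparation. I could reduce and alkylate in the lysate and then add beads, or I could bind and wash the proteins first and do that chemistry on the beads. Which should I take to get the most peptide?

The second looks the better bet. In H&E-stained FFPE human brain, the first loses up to 80% of the peptide, while washing first restores about the unstained yield. Mouse liver is a different tissue, so for me this is a risk to test on the spare blocks.

I will cut matched sections, stain half with H&E, and split each lysate between the two orders. All four conditions get DTT, iodoacetamide and trypsin. My readout must be peptide recovered from equal amounts of tissue. Counting proteins after equal injections could make all four look fine.

If the stained liver falls short only with chemistry in the lysate, I have the same problem and washing first solves it. If neither order shows a gap, the usual one is costing me no yield. If both show a gap, either there is a loss that reordering cannot cure or dye is disturbing the assay, and I will spike a peptide standard into each digest to check the latter.

The practice blocks go first, and the fibrosis slides get whichever order matches unstained recovery.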